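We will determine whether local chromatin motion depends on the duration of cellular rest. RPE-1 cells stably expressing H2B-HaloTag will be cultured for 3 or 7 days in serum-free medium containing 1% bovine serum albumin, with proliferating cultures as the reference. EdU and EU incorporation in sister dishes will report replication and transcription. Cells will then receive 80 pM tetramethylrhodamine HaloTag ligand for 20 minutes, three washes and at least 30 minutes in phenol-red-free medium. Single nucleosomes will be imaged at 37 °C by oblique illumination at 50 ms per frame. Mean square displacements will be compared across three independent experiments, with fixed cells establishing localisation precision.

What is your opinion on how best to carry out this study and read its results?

The comparison depends on sampling nucleosomes similarly in each condition. Since the dye is added after starvation, could compacted chromatin escape labelling? That would require it to exclude a ligand of under 1 kDa. Yet much larger proteins enter heterochromatin, and HaloTag ligands label even mitotic chromosomes. Diffusion across a compact domain takes far less than the 20-minute incubation, and labelling is sparse because the ligand is dilute. Preferential labelling of open regions is therefore unlikely to distort the comparison, and the labelling can stay as planned.

Keep the starved cells serum-free throughout labelling and imaging, and image all three conditions in each session with the same illumination and tracking settings. Roughly 20 to 30 nuclei per condition per experiment is a reasonable target. Calculate mean square displacement for each nucleus over about 0.05 to 0.5 seconds, use the fixed cells to establish the noise floor, and treat the three experiments as the replicates. EdU should be nearly absent at both starvation times, while EU will show whether transcription continues to decline.

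The decisive comparison is day 3 against day 7. A consistent difference between them means that local motion depends on the duration of rest, with lower displacement indicating greater constraint. If they agree closely but both differ from proliferating cells, motion changes on entering quiescence and has levelled off by day 3. If all three agree, rest has no detectable effect on motion at this timescale.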